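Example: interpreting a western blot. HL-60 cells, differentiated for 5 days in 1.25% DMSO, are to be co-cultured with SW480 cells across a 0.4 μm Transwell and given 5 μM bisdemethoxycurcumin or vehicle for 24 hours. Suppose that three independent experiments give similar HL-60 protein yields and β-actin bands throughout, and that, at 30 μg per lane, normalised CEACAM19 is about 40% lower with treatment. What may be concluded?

The first consideration is whether the lanes represent comparable HL-60 material. SW480 cells could contribute their own CEACAM19 if they entered the sample, but a 0.4 μm membrane keeps the populations apart. With the compartments harvested separately, transferred vesicles or shed protein are unlikely to supply enough signal to explain a 40% difference.

A second possibility is that the loss reflects dying cells or degraded lysate. Differentiated HL-60 cells are protease-rich and prone to apoptosis, and curcuminoids can be cytotoxic. However, toxicity extensive enough to remove 40% of a protein would probably also reduce protein recovery or disturb β-actin. Both are similar across three experiments, and the two arms share the same differentiation and handling. Some early apoptosis is not excluded, but it is an unlikely main explanation.

The remaining issue is the route of the effect. Bisdemethoxycurcumin crosses the membrane and reaches both cell types, so it could act on HL-60 cells directly, including on their maturation, or alter what the SW480 cells secrete. This limits claims about mechanism without affecting the comparison between treatment and vehicle.

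It may therefore be concluded that 24 hours of 5 μM bisdemethoxycurcumin lowers CEACAM19 protein by about 40%, relative to vehicle, in DMSO-differentiated HL-60 cells co-cultured with SW480 cells. The blot does not establish whether synthesis or turnover changed, or whether the tumour cells are required. Treating HL-60 cells alone would address the latter question.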